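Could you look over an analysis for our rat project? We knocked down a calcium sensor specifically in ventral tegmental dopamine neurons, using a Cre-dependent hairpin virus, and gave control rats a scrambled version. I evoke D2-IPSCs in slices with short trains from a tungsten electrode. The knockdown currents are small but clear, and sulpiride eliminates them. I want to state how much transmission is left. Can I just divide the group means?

That would probably overestimate it. Your electrode also excites norepinephrine axons, which escape the knockdown and activate the same sulpiride-sensitive receptors. In mice, they supply little of a normal response but can supply about half of a weakened one. The share in rats is uncertain, so measure it.

In both groups, record a baseline, then suppress those axons with the α2 agonist UK14,304 (1 µM, about eight minutes). Confirm recovery in 1 µM idazoxan to exclude rundown. Report 100 × knockdown mean / control mean using the amplitudes in UK14,304, alongside your original ratio.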